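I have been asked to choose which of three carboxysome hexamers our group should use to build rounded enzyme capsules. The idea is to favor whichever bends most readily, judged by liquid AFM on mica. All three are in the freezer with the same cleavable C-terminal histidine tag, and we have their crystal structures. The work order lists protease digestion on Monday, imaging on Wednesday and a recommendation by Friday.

I should cancel the digestion and image all three with their tags and linkers intact. My ranking depends on each sheet being free to bend. Cleaved proteins may not stick to negative mica, and coaxing them down with magnesium and heavier loading could make every candidate look flat. I might then discard the best one. The cationic tag probably holds a sheet just clear of the surface, where it can curve.

I will deposit 50–100 ng of each in phosphate at pH 6.5, leaving out divalent cations, and rescan for up to an hour. If the mica stays empty, I will try pH 6.0 to charge the histidines further.

On isolated islands I will look for a height somewhat above the crystal thickness, then compare slopes as arctan(rim rise / horizontal distance). If one candidate stays flat while another curves, the shared tag alone is an unlikely explanation.

Friday's choice will be provisional. Support for this approach is narrow, and bending on mica does not guarantee a closed capsule. I will propose retesting the favorite with another linker.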